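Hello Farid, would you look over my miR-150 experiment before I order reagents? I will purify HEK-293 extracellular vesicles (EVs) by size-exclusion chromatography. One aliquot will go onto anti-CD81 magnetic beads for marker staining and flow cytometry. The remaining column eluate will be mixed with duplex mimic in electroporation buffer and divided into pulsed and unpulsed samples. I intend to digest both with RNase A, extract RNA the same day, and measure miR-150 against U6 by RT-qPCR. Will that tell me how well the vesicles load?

The usual approach is to digest outside RNA and read the surviving mimic against an unpulsed control, and its flaw appears when EVs are electroporated on antibody-coated beads. Mimic adsorbs to those beads and partly survives washing and RNase. That raises the unpulsed signal and makes the pulse look ineffective, which is why bead-bound EVs are blocked with poly(A) carrier RNA before cargo is added.

Your beads, however, go to the cytometer and never meet the mimic. The vesicles you will pulse are free in suspension, so neither the capture antibody nor the bead material is there to hold RNA. For free EVs, RNase alone is adequate. Carrier lowers measured loading in unfrozen samples of this kind, so leave it off your order.

Your plan will answer the question. Give both samples the same amount of mimic, pulse one, let both recover, and digest them identically with RNase A. Extract that day as intended, normalize miR-150 to U6, and report the pulsed value divided by the unpulsed value.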